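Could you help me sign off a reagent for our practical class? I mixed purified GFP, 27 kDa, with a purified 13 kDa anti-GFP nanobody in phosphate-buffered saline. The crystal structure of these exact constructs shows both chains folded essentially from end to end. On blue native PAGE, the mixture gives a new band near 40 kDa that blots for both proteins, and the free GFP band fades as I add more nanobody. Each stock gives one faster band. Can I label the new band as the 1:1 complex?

Both of your chains are folded throughout and soluble without detergent, so adding their masses is a reasonable way to read this gel. That arithmetic becomes unreliable when a disordered subunit slows a complex or forms its own oligomer ladder, or when a membrane protein carries lipid and detergent. Those cases call for reconstituted migration standards. You have two compact proteins, and neither stock puts anything at the new position.

Go ahead as usual.

1. Add 27 and 13 to get 40 kDa, which fits one copy of each.
2. Find the lowest amount of nanobody in your titration that uses up the free GFP, and use a slight excess over that for the class.
3. Have students load the two stocks and the mixture beside the markers.
4. Label the new band as GFP–nanobody, consistent with 1:1 binding.

Apparent sizes do not always agree between labs or gel systems, so check the position on the classroom gels before printing the handout. You have no further standards to prepare.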